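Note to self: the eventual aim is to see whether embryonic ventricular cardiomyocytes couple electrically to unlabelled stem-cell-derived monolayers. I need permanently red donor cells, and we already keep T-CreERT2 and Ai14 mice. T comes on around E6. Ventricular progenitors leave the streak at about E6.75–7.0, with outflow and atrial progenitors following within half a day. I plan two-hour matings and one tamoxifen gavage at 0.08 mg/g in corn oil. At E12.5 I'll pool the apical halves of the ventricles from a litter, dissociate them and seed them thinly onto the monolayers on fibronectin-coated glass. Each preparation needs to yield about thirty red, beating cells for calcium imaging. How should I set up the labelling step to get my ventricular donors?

Your ventricular progenitors leave the streak at about E6.75–7.0 and then turn T down, so active drug has to be present before and during their exit. Gavaged tamoxifen needs roughly six to twelve hours to drive substantial recombination and keeps acting for a day or so. Dosing at E7.0 would therefore risk missing many of them.

An earlier dose will also catch outflow and atrial progenitors, since they follow within half a day. In fate mapping that would be a problem, because colour has to identify the population, and you would try to narrow the pulse. Here, though, cutting off the ventricular apices at E12.5 selects the population. Red only has to distinguish donor from monolayer. Labelled atria and outflow tracts are discarded, so lowering the dose or shifting it very early to spare them would only cost you donors.

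Labelled fibroblasts or endocardial cells should not mislead you either, since you will choose beating cells. Ai14 stays on after recombination, so the intervening divisions won't dilute the label. Pooled apices should provide many thousands of myocytes, making thirty achievable even with modest recombination, plating losses and some embryos lacking Cre. Early tamoxifen can compromise pregnancies, which is a reason to stay at your moderate dose.

Mosaic labelling does mean that some donor myocytes will be dark and could pass for monolayer cells. Thin seeding of a well-dissociated suspension should make such neighbours uncommon.

Cross T-CreERT2 males to homozygous Ai14 females and give the single 0.08 mg/g gavage at about E6.25, counted from the midpoint of the mating, accepting broad mesodermal labelling. Keep the two-hour matings if convenient, although chamber identity won't depend on that precision. In the first litter, look at the hearts under red fluorescence before pooling the positive apices, and count red, beating cells after plating. I am confident that dissection gives you the specificity you need, and fairly confident that the yield will comfortably exceed thirty.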